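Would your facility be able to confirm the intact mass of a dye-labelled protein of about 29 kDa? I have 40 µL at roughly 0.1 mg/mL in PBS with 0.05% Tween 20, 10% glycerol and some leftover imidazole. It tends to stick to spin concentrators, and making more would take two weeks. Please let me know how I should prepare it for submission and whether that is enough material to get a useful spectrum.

Yes, that should be enough. You have about 4 µg (140 pmol), and intact LC-MS typically needs 0.1 to 1 µg per injection. The obstacle is Tween 20, which suppresses the protein signal and contaminates the column. The salts, glycerol and imidazole wash away during online desalting.

Please send it as it is, cold and dark in a low-binding tube, with the Tween clearly declared so that we can agree the cleanup before injection. Avoid concentrators and dialysis, which remove Tween poorly and would cost you protein. A C4 tip alone will not reliably remove it either.

I would process half and keep half in reserve. My first choice is precipitation with four volumes of cold acetone at minus 20°C for at least an hour, followed by a cold acetone wash. The pellet may be invisible, so mark its side of the tube and dry it only briefly. Redissolve it in a little concentrated formic acid on ice and dilute immediately for injection. If recovery is poor, we can try a small detergent removal column on the reserve, or MALDI, which may show labelling but gives a less accurate mass.

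Please include the full sequence with tags, the dye's exact name and added mass, and any expected disulfides. Unlabelled protein, if you have some, would give us both a reference and something to rehearse the cleanup on.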